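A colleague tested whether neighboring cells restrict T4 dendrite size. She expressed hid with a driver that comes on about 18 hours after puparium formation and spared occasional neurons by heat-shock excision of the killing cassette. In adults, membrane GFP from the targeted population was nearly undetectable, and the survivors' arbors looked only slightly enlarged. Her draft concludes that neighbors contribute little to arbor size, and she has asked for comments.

The conclusion is premature, because the adult images cannot show that these dendrites grew alone. T4 dendrites extend from about 36 to 72 hours, and Hid accumulation, death and clearance can take days. With this onset, she should provisionally expect half the neighboring membrane signal to remain as growth ends. That material could still restrain the survivors. The estimate rests on few brains, so she needs her own measurement.

She should add a driver that starts near puparium formation, moving the heat shock so that it falls after the cells emerge but before expression begins. For both drivers, she should image ablated and control brains at 36, 54 and 72 hours and in adults. At a fixed region and depth, each brain gives R = mean GFP / mean neuropil counterstain. Loss is 1 − mean R(ablated) / mean R(control), using controls of the same age.

The better driver leaves the least material during growth while preserving neuropil layers and input targeting. If its survivors grow larger, lingering neighbors probably masked part of the effect.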